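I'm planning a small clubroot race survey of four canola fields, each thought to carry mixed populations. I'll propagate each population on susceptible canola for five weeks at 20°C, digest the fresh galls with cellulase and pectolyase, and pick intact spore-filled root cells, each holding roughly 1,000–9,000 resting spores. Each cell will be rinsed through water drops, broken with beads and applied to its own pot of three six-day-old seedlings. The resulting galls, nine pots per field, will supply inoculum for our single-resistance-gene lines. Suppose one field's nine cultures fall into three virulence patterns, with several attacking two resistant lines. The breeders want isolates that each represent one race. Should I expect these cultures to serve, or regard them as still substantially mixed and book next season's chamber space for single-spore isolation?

Thousands of spores sound like a population, but what we need to count is the infections that produced them. Spores in one root cell form by cleavage of a plasmodium that has multiplied its nuclei locally, so even 9,000 can descend from one founder. Coinfection or fusion could add others, and meiosis could reshuffle them, but we should expect a severe bottleneck.

Could stray spores undo it? To make up even 1% of our smallest inoculum, about ten would have to follow the cell through every rinse. Some might stick, and a resistant host can enrich a rare type, but picking and rinsing intact cells makes substantial carryover unlikely.

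The supposed results help us with the founder number. If each cell broadly sampled the field, the nine cultures should mostly converge on the combined virulence of its common races. A race at 30% would be absent from ten independent founders only about 3% of the time, but from a single founder 70% of the time. Three patterns therefore fit few founders, although rare races or losses during pot infection could also produce differences. They support the bottleneck without proving clonality.

What about the cultures attacking two lines? One genotype can overcome two resistance genes, so that result is no particular evidence of mixing. Two races with complementary virulence would look the same, however, and we can separate those explanations cheaply. Passage through one resistant line should deplete the race that attacks only the other, whereas a single race should keep both virulences.

I would expect these cultures to serve as working race isolates, with fairly good confidence, and would not book the chamber for single-spore isolation. Before handing over a culture that attacks two lines, we should take its galls from each line and confirm that their spores still attack the other.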